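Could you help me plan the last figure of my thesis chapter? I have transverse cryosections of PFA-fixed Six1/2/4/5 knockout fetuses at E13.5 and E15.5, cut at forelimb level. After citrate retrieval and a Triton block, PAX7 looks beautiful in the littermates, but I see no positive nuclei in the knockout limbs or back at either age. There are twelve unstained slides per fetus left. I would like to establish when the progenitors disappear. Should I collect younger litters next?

Restain your spare knockout sections first, adding 10 minutes in acetone at −20°C and 10 minutes of air-drying before the block. SIX proteins act upstream of Pax7, so surviving progenitors may carry too little protein for citrate and Triton to reveal. Your littermates only prove that you can see normal amounts, and you could date the disappearance days too early.

Spend those slides on residual back muscle, located by myosin staining. Limb muscle does not form without Six1 and Six4, so the forelimbs cannot tell you whether the stain is sensitive enough.

Take neighboring 10–12 µm sections and rehydrate them in PBS. Give one set your usual pH 6 citrate, with 15 minutes at 95°C and 20 minutes of cooling. Give a second set only the acetone and drying, and give a third citrate followed by acetone and drying. Include a section without primary in each set. Support for acetone is narrow and qualitative, and it is not known whether keeping citrate helps, so let these slides decide.

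Block everything for 1–3 hours at room temperature in 5% horse serum and 0.5% Triton. Leave the PAX7 antibody on overnight at 4°C, wash, and add secondary for 45–60 minutes at room temperature. Whichever treatment best shows specific nuclei in the knockout becomes your protocol for both genotypes at both ages.

For the figure, plot positive cells per myosin-positive area. Put brightness in a separate panel, using only identically processed slides. Add MYOD and myogenin staining to see whether myogenic cells remain and have moved toward differentiation.

If you find knockout progenitors at E13.5 but none at E15.5, the earlier sections provide the sensitivity control that supports a later loss. If both stay blank, try younger knockouts, and meanwhile write "no PAX7-positive cells were detected under these conditions."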